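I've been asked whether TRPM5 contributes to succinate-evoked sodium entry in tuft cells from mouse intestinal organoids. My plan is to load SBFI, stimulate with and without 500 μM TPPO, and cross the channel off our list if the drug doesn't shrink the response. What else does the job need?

I can't cross it off that easily. In HGT-1 cells, this dose raises SBFI's signal unaided and roughly doubles the caffeine response, which nevertheless needs TRPM5. Tuft cells might behave similarly. Whatever produces that rise, I need the same groups: matched solvent, succinate, TPPO and both, at 500 μM and two lower doses, plus dye-free TPPO wells.

If a dose that should block leaves baseline and background steady, I'll compare both-minus-TPPO with succinate-minus-solvent as supporting evidence. Otherwise I'll use verified TRPM5 knockdown.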